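See a thick band of purified protein, and you might think that your bacteria had inserted phosphoserine at the stop codon as designed. But in strains lacking the termination factor RF1, ordinary amino acids can go in instead, and most of that band may carry no phosphate. A stand-in has finished the job, and the total cannot tell you.

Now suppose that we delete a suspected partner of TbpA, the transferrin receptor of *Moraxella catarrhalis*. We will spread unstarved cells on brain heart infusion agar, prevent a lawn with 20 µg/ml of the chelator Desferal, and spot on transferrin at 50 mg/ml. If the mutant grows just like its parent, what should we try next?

Again we are measuring a total, and a stand-in can keep a total high after the intended process stops. Our thick band is the bacterial patch. Our ordinary amino acid is probably iron that slips from transferrin and enters through other transporters. We could easily drop a real partner.

You cannot separate a patch into right and wrong products, so you must change the conditions. Despite that spotless background, cells lacking TbpA itself grow perfectly well. Take those cells and wild type through 10–50 µg/ml, and find where only wild type grows, typically 30–50. Then retest your candidate at both ends, because at 50 even an accessory gene can appear indispensable.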